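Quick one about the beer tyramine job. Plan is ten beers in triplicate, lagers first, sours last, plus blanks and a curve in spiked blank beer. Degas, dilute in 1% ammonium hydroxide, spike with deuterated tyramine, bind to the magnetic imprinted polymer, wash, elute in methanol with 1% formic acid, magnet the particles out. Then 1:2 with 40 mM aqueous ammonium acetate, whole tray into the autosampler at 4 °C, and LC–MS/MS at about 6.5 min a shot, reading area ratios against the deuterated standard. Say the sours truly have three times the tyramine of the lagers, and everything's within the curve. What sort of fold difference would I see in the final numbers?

An extraction that works on ordinary beer relies on the ammonia setting the binding pH and on the polymer having enough available sites. Sours bring more acid and often more competing amines. However, 1% ammonium hydroxide is roughly 0.15 to 0.6 M, depending on how it is defined, against roughly 0.05 to 0.15 M acid in a sour, so a severalfold dilution should leave the mixture alkaline. More importantly, the deuterated standard is added before binding. Even if recovery halved in sours, both forms would fall together and their ratio would hold. The same protection covers ion suppression, since they nearly coelute.

Calibration also assumes that the blank beer contains little tyramine. Uncorrected background could offset every result, which would matter if it approached the lager concentration. It would be evident in the unspiked beer and the curve's intercept, though, and it leaves the slope unchanged.

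Running sours last could confound style with time in the tray. Thirty samples plus blanks and calibrators take roughly four to five hours. Tyramine should be stable for that long at 4 °C in mildly acidic aqueous methanol, with the particles removed. Evaporation or detector drift would affect analyte and standard alike, leaving far too little differential change to obscure a threefold gap.

The final numbers should therefore show the sours at about three times the lagers, within ordinary analytical scatter, even if the raw peak areas differ by some other factor.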